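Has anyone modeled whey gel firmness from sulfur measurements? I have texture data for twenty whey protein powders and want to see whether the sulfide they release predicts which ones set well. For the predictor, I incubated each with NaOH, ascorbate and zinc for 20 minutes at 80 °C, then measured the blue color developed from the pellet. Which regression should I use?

Proteins shed sulfide in hot alkali without any reducing agent. Under your conditions ascorbate can greatly diminish the yield, and 20 minutes may leave release unfinished, so remeasure before fitting anything. Use just 0.2 M trisodium phosphate, 0.12 M SDS and roughly 40 mM zinc acetate, all present from the outset, and give closed tubes 45 minutes at 95 °C. The suppression is known for albumin, so check its size in whey by running one powder with and without ascorbate. Then plot firmness against the new alkali-labile sulfur values.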